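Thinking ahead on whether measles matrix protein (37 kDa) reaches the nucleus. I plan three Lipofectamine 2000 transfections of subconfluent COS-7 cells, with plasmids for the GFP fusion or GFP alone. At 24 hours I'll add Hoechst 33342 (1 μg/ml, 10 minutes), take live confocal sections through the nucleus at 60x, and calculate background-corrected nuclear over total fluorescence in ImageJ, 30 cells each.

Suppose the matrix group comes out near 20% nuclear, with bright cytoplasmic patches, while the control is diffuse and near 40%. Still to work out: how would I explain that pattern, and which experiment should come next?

Let's draw the two proteins first. GFP is about 27 kDa and passes freely through nuclear pores, so its 40% shows what even distribution looks like in our sections. The fusion is about 64 kDa, where passive entry is much slower, and matrix protein also self-associates and binds membranes. Both features favour the cytoplasm.

The patches matter because they count in our denominator. If half the fusion sat in patches and the rest spread like GFP, we would get exactly 20% nuclear. The lower fraction therefore needn't mean active export or blocked import. Comparing nucleoplasm with patch-free cytoplasm in the same unsaturated images will help us separate sequestration from exclusion.

Could the nuclear signal be spurious? Light from patches above or below can leak into a section, but at 60x with a pinhole near one Airy unit, it is unlikely to supply a fifth of the total in a mid-nuclear plane. Cleaved GFP would also enter the nucleus, but to explain the whole signal it would have to make up about half the fluorescence. That is more than we would ordinarily expect, and it would be obvious on a blot.

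Our likeliest reading is that a real minority of the fusion reaches the nucleus, while much is held in cytoplasmic assemblies or on membranes. We cannot yet say that entry is active, since slow diffusion over 24 hours could contribute. Next we should blot nuclear and cytoplasmic fractions with anti-GFP, using lamin and tubulin as markers and looking for the intact 64 kDa band. Because insoluble patches can pellet with nuclei, we should pair that with confocal immunostaining of untagged or small-tagged matrix protein. If both agree, nuclear photobleaching recovery against a size-matched tandem GFP would address how it gets in.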